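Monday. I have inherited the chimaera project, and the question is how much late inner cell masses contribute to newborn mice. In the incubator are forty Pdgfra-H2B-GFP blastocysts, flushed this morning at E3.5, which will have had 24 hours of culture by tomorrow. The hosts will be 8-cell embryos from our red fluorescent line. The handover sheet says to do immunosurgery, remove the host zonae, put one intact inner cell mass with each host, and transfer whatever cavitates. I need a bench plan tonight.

The sheet treats each inner cell mass as a uniform ball, but by tomorrow it will have two faces, epiblast and polarised primitive endoderm. Which should touch the host? My instinct says epiblast, to help mixing, but that leaves endoderm outside, where it stays in place of trophectoderm. The donor cannot make trophectoderm itself. Those embryos can cavitate and implant without reaching term, and I might wrongly blame donor age.

So the green endoderm goes against the blastomeres. I will book the fluorescence stereomicroscope and keep each donor apart from its host in M2 with 300 µg/ml phytohaemagglutinin until I have turned it correctly. Then I will push them together until they stick, rinse in M2, and culture pairs singly in KSOM under oil. I will look again in the well in case one has rolled.

Cavitation will not be my pass mark. Surface green means failure, and I will stain a few pairs for CDX2 at 48 hours to confirm complete enclosure. The other good pairs go into day-one pseudopregnant oviducts at about 24 hours.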